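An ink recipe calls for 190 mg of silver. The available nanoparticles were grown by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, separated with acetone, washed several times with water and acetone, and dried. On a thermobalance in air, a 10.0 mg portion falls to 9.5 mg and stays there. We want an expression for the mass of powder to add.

Begin with a mass balance: the powder consists of silver, removable material and any heat-stable salt. Once polymer and solvent are gone, the fraction remaining is R = w + b, where w is silver and b is dehydrated salt.

The term b matters after borohydride reduction, since acetone can carry sodium borate into the solid. Here ethylene glycol did the reducing, and no ingredient supplied boron or sodium. We can set b = 0, giving the usual result, w = R = 9.5/10.0 = 0.95. The required powder is the target divided by R, or 190/0.95 = 200 mg.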